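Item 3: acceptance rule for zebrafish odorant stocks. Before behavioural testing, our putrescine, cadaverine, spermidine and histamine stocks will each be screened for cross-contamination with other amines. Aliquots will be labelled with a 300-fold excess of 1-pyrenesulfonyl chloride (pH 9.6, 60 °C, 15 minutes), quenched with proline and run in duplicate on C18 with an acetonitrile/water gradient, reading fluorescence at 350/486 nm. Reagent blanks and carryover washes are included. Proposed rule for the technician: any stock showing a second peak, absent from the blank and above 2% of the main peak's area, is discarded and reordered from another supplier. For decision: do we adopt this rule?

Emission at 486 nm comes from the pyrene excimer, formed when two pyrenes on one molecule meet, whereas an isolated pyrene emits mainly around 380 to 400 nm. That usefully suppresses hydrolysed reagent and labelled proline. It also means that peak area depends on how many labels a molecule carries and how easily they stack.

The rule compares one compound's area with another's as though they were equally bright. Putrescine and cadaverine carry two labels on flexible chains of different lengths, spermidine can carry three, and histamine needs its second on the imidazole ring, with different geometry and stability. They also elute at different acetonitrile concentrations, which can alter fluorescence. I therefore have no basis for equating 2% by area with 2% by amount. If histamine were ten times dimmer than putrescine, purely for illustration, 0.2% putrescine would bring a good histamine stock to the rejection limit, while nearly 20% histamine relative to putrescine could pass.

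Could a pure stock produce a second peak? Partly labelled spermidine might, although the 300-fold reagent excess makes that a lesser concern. But does complete labelling guarantee a single product? For the three linear amines it should, since there is only one way to label every nitrogen. Histamine's imidazole has two inequivalent nitrogens that exchange a proton, and the second label might attach to either. The resulting isomers would each carry two pyrenes, would be absent from the blank and would appear in both duplicates.

The structure cannot tell me whether a minor form would reach 2% or separate on C18. Limited experimental evidence indicates that pure histamine labelled with this reagent can give three well-separated peaks of the same doubly labelled mass, one close to cadaverine. Tautomerism is only a possible cause, and it readily explains just two. We could end up discarding good histamine and then its replacement.

I would not adopt the rule as written. First run an independent certified standard of each amine alone across the whole gradient, recording all its peaks and their summed response, and make sure cadaverine is resolved from every histamine peak. The technician should then apply the 2% limit, corrected for response, only to peaks outside that stock's reference pattern.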